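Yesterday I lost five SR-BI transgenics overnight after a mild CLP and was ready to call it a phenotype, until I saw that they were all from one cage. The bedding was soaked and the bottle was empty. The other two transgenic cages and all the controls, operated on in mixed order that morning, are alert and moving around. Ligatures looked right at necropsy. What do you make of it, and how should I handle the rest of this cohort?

This is most likely a cage accident. The bottle leaked, leaving the mice wet, cold and without water, which can make even mild CLP lethal. The healthy transgenics elsewhere, mixed operating order and sound ligatures all argue against genotype or surgery. Transgenics could be less tolerant of cold stress, but no controls were flooded, so these deaths cannot tell you that.

I would keep the cohort going:

1. Check every bottle and cage now, and test the suspect bottle by filling it and hanging it over paper. If it holds, bedding touching the sipper may have wicked it dry.
2. Keep fluids and analgesia on protocol. If you add gel, moist chow or warmth under half the cage, give it to every cage and record it, since support changes CLP survival.
3. Score the mice and check temperature every six to eight hours through 72 hours, including a late evening visit, using your usual humane endpoints. A real difference could still emerge on days two to four.
4. Record the flood, with photographs if possible, and tell the veterinary staff. Ask whether anything else happened on that rack overnight.
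5. Write down the exclusion today, before you know the remaining outcomes. Exclude the whole cage for a documented husbandry failure, and apply that rule to any flooded cage regardless of genotype or survival.
6. Report the five deaths and show a sensitivity analysis that includes them. If the genotype effect appears only with that cage included, you do not have evidence of a phenotype. Leave their tissues out of cytokine and bacterial measurements because of postmortem changes.

Losing five probably leaves you underpowered, so plan a second cohort containing both genotypes, with the same CLP severity, and stratify the analysis by cohort. Replacing only the transgenics would confound genotype with surgery day.

If a real difference emerges in dry cages, check adrenal lipid and septic corticosterone, since liver SR-BI overexpression can lower both. Before calling it an immune effect, test steroid replacement against vehicle within each genotype, because steroids can also close a gap by harming controls.

Next time, house genotypes together where possible, from weaning for males, and recheck bottles an hour after the cages go back on the rack, since moving them often starts a leak.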